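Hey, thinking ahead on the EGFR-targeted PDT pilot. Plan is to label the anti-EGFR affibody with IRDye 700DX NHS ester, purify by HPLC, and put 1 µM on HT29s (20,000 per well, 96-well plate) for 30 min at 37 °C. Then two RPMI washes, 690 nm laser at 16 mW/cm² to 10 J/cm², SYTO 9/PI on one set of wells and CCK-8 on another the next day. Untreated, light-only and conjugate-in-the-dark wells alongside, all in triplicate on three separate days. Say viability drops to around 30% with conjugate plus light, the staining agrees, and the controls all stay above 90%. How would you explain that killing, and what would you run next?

IR700 is a silicon phthalocyanine that absorbs strongly at 690 nm. Illumination generates short-range singlet oxygen and can also strip off its axial ligands, aggregating the conjugate and whatever it is bound to. Both effects damage things right beside the dye. Could dye stick or linger without the affibody's help? It's heavily sulfonated and binds cells poorly, HPLC removes the unconjugated material, and two washes should take unbound conjugate down to roughly low nanomolar levels. That's very unlikely to kill 70% of the cells at 10 J/cm².

So I'd read this as affibody-directed photokilling. The conjugate binds EGFR on the HT29s, and light damages the membrane, letting PI in and lowering the next day's CCK-8 signal. Your controls show that both conjugate and light are needed.

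Next, I'd titrate conjugate (about 10 nM to 1 µM) and light (2 to 20 J/cm²). Then I'd measure selectivity using a 50- to 100-fold excess of unlabelled affibody and an EGFR-low line such as SW620, before moving to spheroids.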